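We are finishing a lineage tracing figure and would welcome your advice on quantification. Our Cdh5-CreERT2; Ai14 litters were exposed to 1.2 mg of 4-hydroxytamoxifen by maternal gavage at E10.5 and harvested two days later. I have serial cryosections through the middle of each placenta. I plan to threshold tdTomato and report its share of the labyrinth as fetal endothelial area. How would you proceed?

Measure endothelial area from Endomucin staining, because tdTomato will overestimate it. Your induction also marks trophoblast bordering maternal blood, plus roughly 70% of hematopoietic progenitors.

On the next section, stain MCT1 and MCT4 together and use confocal imaging. Moving away from maternal blood, expect red sinusoidal giant cells, red MCT1-positive syncytiotrophoblast I, dark MCT4-positive syncytiotrophoblast II and red endothelium. MCT4 alone would miss the trophoblast labeling.

Report Endomucin-positive area divided by labyrinth area. How much trophoblast adds to the red signal is not established, so score it separately.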